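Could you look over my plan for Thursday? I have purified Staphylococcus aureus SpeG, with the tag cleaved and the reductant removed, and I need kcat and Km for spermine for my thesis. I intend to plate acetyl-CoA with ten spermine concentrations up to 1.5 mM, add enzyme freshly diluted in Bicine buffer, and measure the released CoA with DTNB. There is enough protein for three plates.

Keep spermine with the enzyme through every dilution, and add acetyl-CoA last. Spermine also binds an allosteric site between SpeG subunits, which may prime the enzyme. Starting from plain buffer can understate catalytic efficiency roughly a thousandfold and make the curve sigmoidal.

Work in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Bring SpeG to 100 µg/mL with 4 mM spermine, then to 40 nM monomer with 0.4 mM spermine. Dilute twentyfold into twice each final spermine concentration, counting the extra 10 µM carried into the reaction. Pre-incubate 50 µL portions, extending the wait until rates stop changing.

Start with 50 µL of 2 mM acetyl-CoA at 22°C. Quench within five minutes with 100 µL of 6 M guanidine-HCl, then add DTNB. Cut time or enzyme to keep consumption near 10%. Expect a hyperbola that is half-saturated at several tens of micromolar.

Pre-incubation may not explain the whole gain, so use one plate to compare both orders under otherwise identical conditions. State the order in your thesis.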